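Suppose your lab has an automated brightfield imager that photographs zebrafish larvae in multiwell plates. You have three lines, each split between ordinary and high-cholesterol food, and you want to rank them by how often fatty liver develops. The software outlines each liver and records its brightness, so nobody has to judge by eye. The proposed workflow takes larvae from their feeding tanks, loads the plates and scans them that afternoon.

The most important setting in this experiment is the time since the last meal, and you should set it to about 48 hours. The camera detects droplets because they scatter light, just as your eye does, and it cannot record opacity that has yet to develop. Scan that afternoon and you may miss around a third of the responders. Wait until tomorrow and you do only a little better. By the second day, nearly all of them should show. Nor can you buy back those days with extra cholesterol.

So count backward from your instrument slot. Say it is at eleven on day 14. Begin on day 5 with two meals daily, containing 4% cholesterol by weight. Each line gets its own sibling controls, whose food is made identically but unsupplemented. On day 12, feed at nine and transfer to clean, food-free water at eleven. Nobody eats again before the scan. If scanning takes hours, stagger the last meals and transfers to match.

Anesthetize the larvae, load them, and turn off automatic exposure and white balance. Hold the illumination steady too. Have the software divide the liver's mean gray value by that of the muscle beside it. The smaller the quotient, the darker the liver. Score the pictures visually as well.

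Now, what would make you trust the ranking? Each line's fasted controls must remain clear, because prolonged starvation can itself put fat in the liver. A lipid droplet reporter or Oil Red O should confirm fat in a sample. And because the timing comes from limited evidence and may vary by strain, you should track individuals in separate wells at 0, 24 and 48 hours, choosing the time that best distinguishes the diets. We do not know that longer is better.

What you finally report is fasting-associated steatosis, with the duration stated. Lipid identity, inflammation and fibrosis all require other assays.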